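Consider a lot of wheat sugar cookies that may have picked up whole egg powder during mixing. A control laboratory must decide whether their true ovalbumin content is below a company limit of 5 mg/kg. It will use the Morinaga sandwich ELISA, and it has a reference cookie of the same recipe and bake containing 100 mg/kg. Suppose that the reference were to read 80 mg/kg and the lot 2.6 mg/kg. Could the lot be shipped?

Dividing 2.6 by 0.80 gives about 3.3 mg/kg and passes a lot that probably contains around 7. In baked wheat cookies, this kit's recovery falls from about four fifths in concentrated material to slightly more than a third at a few mg/kg. Matching the recipe and bake does not prevent the error, so the reference must match in concentration too.

Hold the lot and prepare incurred references, which are cookies whose dough receives the egg before baking. Include a blank and levels of 2.5, 5 and 10 mg/kg, each calculated as ovalbumin added divided by finished cookie mass. Extract them together with the samples.

For a numerical estimate, the first thing to try is interpolation between neighbouring references: c = c1 + (y − y1)(c2 − c1)/(y2 − y1), where y denotes readings and c true contents. Test its accuracy on a separately prepared 5 mg/kg batch, and do not extend it below 2.5 mg/kg.

Ship only if the lot reads below the 5 mg/kg reference by more than the measurement uncertainty. With that reference expected to read near 2, this lot stays on hold.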